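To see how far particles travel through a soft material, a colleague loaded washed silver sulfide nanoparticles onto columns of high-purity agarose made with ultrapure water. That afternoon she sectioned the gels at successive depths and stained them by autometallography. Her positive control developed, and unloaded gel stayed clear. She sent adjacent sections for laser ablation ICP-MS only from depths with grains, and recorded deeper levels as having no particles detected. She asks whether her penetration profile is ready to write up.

Choosing sections by their staining goes wrong when a sample may hold metal in forms the developer cannot reveal, such as organic compounds in brain tissue. Ablation can then find metal where no grains appear. Her gels, however, received only washed silver sulfide, which seeds grains directly, and clean agarose offers nothing to convert it within an afternoon. For this material the stain detects far less metal than ablation needs, so mapping the clear depths would be expected to add only blanks.

Her selection is sound. She should finish in the ordinary way, setting the silver-107 threshold from unloaded gel, disregarding signal at cut edges and plotting signal against depth. The deepest stained level gives the detected penetration. Any level with grains but no mapped silver should be described as containing particles below the ablation limit.

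She can also ascribe the grains to her particles without a silver-removal control, because there is no source of mercury or bismuth and the unloaded gel did not stain. The profile can be written up as planned.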